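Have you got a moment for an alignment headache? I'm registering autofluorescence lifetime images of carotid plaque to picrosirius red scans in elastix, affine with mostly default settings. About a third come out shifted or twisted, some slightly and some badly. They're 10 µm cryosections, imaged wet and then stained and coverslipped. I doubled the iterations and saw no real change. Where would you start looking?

I'd start with initialisation. If doubling the iterations changes nothing, elastix is probably settling into the wrong optimum, which is easy with a roughly circular vessel. Take three failures, check for mirroring and correct pixel sizes, and prealign them using four or five landmarks. If registration then holds, you have your answer. For the batch, align the tissue mask centroids, try starting rotations every 15 to 30 degrees, and run rigid before affine from the best few.

If a good start drifts away, look at what you're matching. Use the photon count image, which usually shows anatomy better than lifetime does, and apply the resulting transform to the lifetimes. Match it against the inverted green channel of the scan, downsampled to a similar pixel size. Use slightly dilated tissue masks so the outlines count, and crop the scan if the lifetime field covers only part of it. Reasonable settings are Mattes mutual information, 32 bins, three or four resolutions and about 5,000 samples refreshed each iteration. Make sure AutomaticScalesEstimation is true, since poor parameter scaling can cause wild rotations.

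If even the landmark fit leaves local mismatches, the tissue has changed shape, which may explain your milder cases. Dehydration shrinks sections and removes lipid, while necrotic core and calcium can fall out. Mask out lost or folded areas, then add a B-spline stage with a bending energy penalty, starting at about 500 µm grid spacing. Only do this once the affine is right, or it will disguise a bad match.

For stubborn sections, place 10 to 20 landmarks in Fiji's BigWarp and use a thin-plate spline. Judge all results on a few landmarks left out of the fit, including the two thirds that look fine, because a good metric value doesn't guarantee correct anatomy.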